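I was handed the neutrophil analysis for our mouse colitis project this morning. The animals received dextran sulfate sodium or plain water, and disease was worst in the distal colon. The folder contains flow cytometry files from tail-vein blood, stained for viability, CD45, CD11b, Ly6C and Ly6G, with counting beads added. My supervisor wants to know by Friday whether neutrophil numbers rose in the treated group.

Before I draw gates, I should ask whether anything else in these tubes could carry Ly6G. It becomes misleading in mouse colon tissue, where distal colonocytes express it strongly even without inflammation. With sections or a digest of that segment, I would need an independent neutrophil marker and a way to exclude epithelium.

These samples are blood from the tail vein, though. The disease is in the colon, but the colonic lining was never sampled, so the standard Ly6G gate is appropriate.

I will select single, live, CD45-positive cells and take the CD11b-positive, Ly6G-high population as neutrophils. As usual, I will check that they show intermediate Ly6C and fairly high side scatter, and apply consistent gates across groups. To get cells per microlitre, I will divide neutrophil events by bead events, multiply by the number of beads added, and divide by the microlitres of blood stained. Then I will compare the groups with one value per mouse and report the result as circulating neutrophils. No additional staining is needed.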